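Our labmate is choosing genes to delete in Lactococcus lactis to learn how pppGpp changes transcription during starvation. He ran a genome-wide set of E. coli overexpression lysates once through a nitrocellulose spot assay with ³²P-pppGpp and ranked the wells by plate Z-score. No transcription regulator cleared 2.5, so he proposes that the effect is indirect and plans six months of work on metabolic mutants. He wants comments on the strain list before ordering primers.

The strain list depends on regulators being true negatives, which this screen has not shown. The probe also sticks to GTP-binding proteins, both those native to E. coli and those expressed from the library. Their background and scatter can bury a regulator that recognizes pppGpp selectively.

Before choosing deletions, he should:

1. Establish that 100 µM cold GTP suppresses vector-only and GTPase controls but preserves a known selective binder's separation, titrating if it fails.
2. Assay the complete collection again with that competitor, including every negative well. This matters most, since competing only the current hits cannot add a gene.
3. Subtract the plate mean from each fraction bound and divide by the plate standard deviation, keeping conditions separate and omitting added controls.
4. Retain scores over 2.5 from either condition, look at their raw fractions, and test the purified proteins with binding curves and competitors.

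A confirmed regulator that surfaces only with GTP belongs on the deletion list. Support for such rescues is limited, and none may appear, but checking costs little beside six months of genetics.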